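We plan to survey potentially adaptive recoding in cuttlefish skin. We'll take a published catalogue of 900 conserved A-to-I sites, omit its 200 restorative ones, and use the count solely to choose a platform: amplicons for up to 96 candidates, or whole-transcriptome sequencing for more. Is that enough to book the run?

You are excluding sites by their history, which misleads when the exclusion decides how much editing gets called adaptive. Recreating an ancestral amino acid shows only that G was once tolerated, so some of those 200 may be valuable. Estimating adaptation would mean keeping them, bounding how many sites must otherwise prefer G, and testing for the implied substitutions. Labs' results conflict there, so that job would include checking species sampling and ancestral editing calls.

Your count, though, only has to fall on one side of 96. You have 700 candidates without the restorative sites, and returning any of them can only raise the number. Whole-transcriptome sequencing wins either way, so use the count as planned and book the run.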